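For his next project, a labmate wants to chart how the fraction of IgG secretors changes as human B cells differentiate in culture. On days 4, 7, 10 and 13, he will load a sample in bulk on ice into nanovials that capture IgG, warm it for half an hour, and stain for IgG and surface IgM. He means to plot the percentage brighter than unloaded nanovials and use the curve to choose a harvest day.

That curve risks counting non-secretors at every time point. In these cultures, loading on ice still leaves IgM-positive cells in nanovials with spurious IgG signal, which a baseline of unloaded nanovials would miss. On each sampling day, he should first supplement the suspended cells with soluble anti-IgG at 25 µg/mL, then add the nanovials. The blocker must be rinsed off before the warm step, where it could compete for genuine output. Because it removes only part of the background, he should calculate each day's fraction against that day's IgM-positive cells and choose the harvest from those values.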